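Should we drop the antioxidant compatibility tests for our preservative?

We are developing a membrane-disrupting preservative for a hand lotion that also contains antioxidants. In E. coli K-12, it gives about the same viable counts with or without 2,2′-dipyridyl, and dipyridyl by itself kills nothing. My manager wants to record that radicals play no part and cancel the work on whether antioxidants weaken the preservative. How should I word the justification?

Best answer: You can't justify cancelling yet. Dipyridyl that is harmless alone can increase radical signal, DNA damage and killing alongside a membrane-active compound, which might hide protection. Measure hydroxyphenyl fluorescein fluorescence and viable counts for solvent and preservative, each with and without chelator, including no-dye controls. Unless dipyridyl lowers the signal in preservative-treated cells, your result is inconclusive. Also compare killing with and without oxygen, omitting the chelator. Dipyridyl does protect against some membrane-active agents, and nobody knows how often it backfires, so check your own preservative before deciding.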